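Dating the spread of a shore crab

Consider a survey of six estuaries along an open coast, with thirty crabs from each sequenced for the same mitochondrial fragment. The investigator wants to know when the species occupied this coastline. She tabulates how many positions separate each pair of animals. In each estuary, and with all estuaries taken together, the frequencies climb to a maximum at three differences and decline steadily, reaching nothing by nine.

The telling detail is the steady decline after three differences, both within estuaries and overall. When a second nonzero peak exists, the spatial expansion model can ignore it and still pass, so successive expansions must be simulated before τ is interpreted. The crabs offer no second peak to overlook, and the standard analysis applies. Fit the model in Arlequin and, provided it is not rejected, report τ with its bootstrap interval. To obtain years, multiply by generation time in years and divide by twice the whole fragment's mutation rate per generation.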